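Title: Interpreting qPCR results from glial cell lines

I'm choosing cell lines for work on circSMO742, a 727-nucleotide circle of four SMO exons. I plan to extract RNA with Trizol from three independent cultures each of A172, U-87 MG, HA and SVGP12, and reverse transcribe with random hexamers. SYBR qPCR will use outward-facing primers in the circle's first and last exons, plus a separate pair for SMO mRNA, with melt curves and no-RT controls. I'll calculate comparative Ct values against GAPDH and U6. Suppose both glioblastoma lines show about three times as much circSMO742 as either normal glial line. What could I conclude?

Let's draw the four exons in a line and ask whether linear SMO could supply our signal, since it contains the same sequence. On that template our primers point away from each other, so there is no exponential product. They face each other only when the last exon is joined back to the first. Template switching during reverse transcription or trans-splicing could mimic that join, but these are usually rare, and would have to supply much of the signal to create a threefold difference. Mispriming would generally show in our melt curves. Sequencing the product and checking RNase R resistance would confirm its identity, but linear contamination is an unlikely explanation.

Next we look at the denominator. Threefold is about 1.6 cycles, and GAPDH can vary that much between lines. However, U6 is regulated quite differently, so if both references give the same result, a normalisation artefact is unlikely.

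We could therefore conclude that circSMO742 is about three times as abundant, relative to these references, in A172 and U-87 MG as in HA and SVGP12. That makes the two glioblastoma lines sensible choices for knockdown, with the glial lines as lower-expressing comparators. Our SMO mRNA measurement will show whether the circle simply tracks its host gene or is enriched relative to it. The result would not yet establish a function or elevation in patient tumours.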